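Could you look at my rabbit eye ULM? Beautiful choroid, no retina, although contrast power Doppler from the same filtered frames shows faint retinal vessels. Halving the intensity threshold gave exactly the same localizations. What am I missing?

My best bet is a cap on bubbles per frame. Many pipelines keep only the N brightest peaks, and choroidal bubbles, clutter and noise may take every slot, even when N exceeds the expected bubble count. Lowering a working threshold should at least add noise detections, so identical output means something else is doing the selecting.

Plot localizations per frame before tracking, then work through these in order:

1. If the count sits at a constant value, you have found the cap (numberOfParticles in PALA-style code). Rerun without it, changing nothing else. Coherent retinal vessels above the vitreous background confirm the cause, but uncapping also admits false localizations, so do not quantify that map. You can also mask the retina before detection and give it its own threshold, starting around four noise standard deviations above the pre-contrast background. Follow the curve of the eye wall and leave a small margin to exclude choroidal signal.

2. If the count varies, check that your threshold is being used. Set it absurdly high and rerun into a fresh folder. Any surviving detections mean it is overridden or cached results are being loaded. If they disappear, try intermediate values, since both earlier settings may have been below every candidate through a units mismatch.

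3. If the threshold works, another test may be rejecting the weak peaks, such as point spread function correlation or width. Count retinal candidates after each stage and relax the one that removes them.

4. If retinal points exist before tracking but vanish afterward, shorten the minimum track to about five to ten frames, allow one or two missed frames, and check that the linking distance covers the expected movement per frame.

Leave the clutter filter alone while diagnosing, since power Doppler shows that retinal signal survives it. For measurement, clean the frames before localizing. If tissue signal remains, add a high-pass filter near 50 Hz (lower for slow flow, since at 15 MHz it suppresses axial speeds below about 2.5 mm/s). Then subtract the standard deviation of vitreous intensity throughout. The vitreous should end up nearly empty. Test each change on pre-contrast frames too, to make sure you are not building vessels from noise.

Rabbit retinal vessels are confined to the medullary rays on either side of the optic disc, so expect tracks only there. If individual bubbles cannot be seen there, reacquire along the rays for longer, or report contrast power Doppler for the retina.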